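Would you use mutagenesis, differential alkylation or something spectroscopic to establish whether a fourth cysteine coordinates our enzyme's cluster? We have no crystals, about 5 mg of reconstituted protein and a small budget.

I'd use mutagenesis, read out by UV-visible spectra and iron and sulfide assays, then spend a little on EPR. Making mutants is cheap and saves your 5 mg for comparisons.

Change the candidate to alanine and to serine. Include an alanine mutant of a known ligand and, if possible, one of a nonconserved cysteine, so you know what losing a ligand and a harmless change look like. Compare them with wild type before and after reconstitution, checking activity and folding by gel filtration. Give most weight to A410/A280 straight after purification, with matched air exposure, since even a true ligand mutant can sometimes regain nearly normal absorbance and much of its activity on reconstitution. Three cysteines can often hold a cluster, and DTT may supply the missing ligand, so desalt anaerobically into thiol-free buffer and follow cluster stability too. A folded candidate mutant that shares the known ligand mutant's defect supports coordination. A normal one is less decisive, because the remaining ligands may suffice or a nearby cysteine can substitute. In that case, combine the candidate and known ligand mutations. A folded double that holds much less cluster than either single supports coordination.

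For EPR, ask a collaborator to compare wild type and mutants with and without dithionite. Each tube typically needs 200 to 250 µL at 100 to 200 µM, or about 1 to 2 mg of a 40 kDa protein, and a reduced [4Fe-4S] cluster usually needs 10 to 20 K. Shifted g values in the serine mutant, or a new [3Fe-4S] signal in the unreduced alanine mutant, would strengthen the case considerably. Spectroscopy on wild type alone won't tell you which cysteine is involved.

Differential alkylation is the better choice if the mutants won't fold or you have several candidates and cheap mass spectrometry. Label tens of micrograms of holo and apo protein anaerobically with iodoacetamide, remove the reagent, then denature, reduce and label with N-ethylmaleimide. Protection only in the holo form supports coordination, although burial can look the same. Keep the first labeling brief, and use the known ligands as internal controls to show the cluster survived it.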